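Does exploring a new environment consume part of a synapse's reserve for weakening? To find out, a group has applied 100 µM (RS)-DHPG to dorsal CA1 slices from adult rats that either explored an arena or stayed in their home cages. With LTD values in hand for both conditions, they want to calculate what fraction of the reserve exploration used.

Most people would first calculate 1 − LTD(explored)/LTD(home). However, each measurement equals capacity M times the fraction recruited, f, so this gives

1 − [M(explored)/M(home)] × [f(explored)/f(home)].

The fractions cancel only when equal. At 100 µM, close to the dorsal EC50 of roughly 120 µM, f is about one half and moves readily with sensitivity. Saturation brings both fractions towards one.

Therefore, repeat the measurement with ten minutes of 1 mM and take that ratio. Support for this dose is slender, so establish in both conditions that 3 mM produces no deeper LTD.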